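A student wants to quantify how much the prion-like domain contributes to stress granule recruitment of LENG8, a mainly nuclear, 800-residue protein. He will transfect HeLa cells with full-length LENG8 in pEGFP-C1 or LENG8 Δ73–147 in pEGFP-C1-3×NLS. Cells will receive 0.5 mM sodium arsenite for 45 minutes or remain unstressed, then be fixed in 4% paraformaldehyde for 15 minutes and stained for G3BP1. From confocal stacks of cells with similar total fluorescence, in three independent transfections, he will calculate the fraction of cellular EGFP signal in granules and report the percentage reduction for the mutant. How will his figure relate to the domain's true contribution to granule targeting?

I'll follow the EGFP from translation to the final ratio. Both proteins are made in the cytoplasm, and both carry whatever localisation signals their LENG8 sequence supplies. The mutant, however, also gets three nuclear localisation signals from its vector. The constructs therefore differ in two ways, and the extra signals should drive the mutant into the nucleus more efficiently and return it faster whenever it leaves.

Next comes arsenite. G3BP1 granules form in the cytoplasm, so they can recruit only protein that is already there or arrives within 45 minutes. For a mainly nuclear protein, that pool is small and easily changed. As a rough illustration, going from 90% to 98% nuclear cuts the available protein fivefold, which could give an 80% reduction in granule signal with no change in affinity for granules. Stress can weaken nuclear import, but I wouldn't expect it to equalise the pools. The deletion might itself alter nuclear retention, though the added signals are the more definite problem.

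Fixation then preserves that distribution, and he divides granule fluorescence by whole-cell fluorescence. All the protein left in the nucleus counts in the denominator despite having no access to granules. Matching total brightness doesn't correct this, and the unstressed cells can reveal a difference in distribution without removing its effect.

I expect his percentage reduction to overestimate the domain's contribution, and it could be large even if the domain contributes nothing. He should put both inserts in the same vector, preferably plain pEGFP-C1, report their nuclear and cytoplasmic fractions, and measure granule intensity relative to the surrounding cytoplasm in cells with comparable cytoplasmic signal. If too little mutant remains outside the nucleus to measure, adding the same export signal to both constructs would allow a fair test of targeting.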